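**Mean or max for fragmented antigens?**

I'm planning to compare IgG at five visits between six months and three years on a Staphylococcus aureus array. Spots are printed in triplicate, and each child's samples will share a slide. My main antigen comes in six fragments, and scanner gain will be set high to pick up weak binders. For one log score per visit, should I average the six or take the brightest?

**Best answer**

Consider what happens when you select the biggest reading from an instrument with an upper limit. You pick the very reading most likely to have hit that limit, and throw away those still free to vary. The result can look beautifully reproducible while conveying nothing about change.

At high gain, your strongest fragment could be clipped from the first visit. It could also plateau biologically, which lowering the gain wouldn't cure. Either way, you might report no age effect while binding to five other fragments grows. Looking for switches in the top fragment would raise no alarm, as there would be none.

Find out whether the six travel together. Take the fifteen pairwise correlations across visits for each child, average over pairs and children, and compare with proteins near background. A real antigen should generally do better. Then view the six trajectories alongside their raw intensities. Parallel lines mean that either score will serve, and a lone unsaturated responder favours the brightest. If you see a high horizontal line above moving ones, add all six normalised log signals, that one too, and divide by six.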